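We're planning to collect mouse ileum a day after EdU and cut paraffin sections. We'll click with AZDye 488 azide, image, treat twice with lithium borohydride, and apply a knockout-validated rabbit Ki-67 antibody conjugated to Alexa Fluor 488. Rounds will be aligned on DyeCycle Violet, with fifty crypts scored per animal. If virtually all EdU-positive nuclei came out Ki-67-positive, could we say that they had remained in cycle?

The usual objection would be antibody specificity, but your knockout validation covers that. I'd look instead at reading two targets in one colour, with only a destructive treatment to separate them. Detection needs just some small feature to last, and it may last when related things perish. People reject alkaline extraction for tuberculosis sequencing because it unzips DNA that library preparation needs double-stranded. Yet after clean-up, enough has somehow survived or re-formed to sequence well.

Your counterpart to the alkali is borohydride, and what comes through is the EdU signal. The second green image would contain EdU plus Ki-67, so a labelled cell would look double-positive even with no Ki-67 at all. You couldn't infer either continued cycling or exit. Staining in EdU-negative nuclei would show only that the antibody works.

In mouse paraffin sections, EdU clicked with AZDye 488 is still strong after two borohydride treatments, although antibody-bound Alexa Fluor 488 bleaches well. The difference is unexplained. Use a red or far-red Ki-67 conjugate, or keep your present one and reverse the order: image Ki-67, bleach at 1 mg/mL for 15 minutes, check that the channel is empty, and then click. The click still works after borohydride, but from then on green belongs to EdU.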